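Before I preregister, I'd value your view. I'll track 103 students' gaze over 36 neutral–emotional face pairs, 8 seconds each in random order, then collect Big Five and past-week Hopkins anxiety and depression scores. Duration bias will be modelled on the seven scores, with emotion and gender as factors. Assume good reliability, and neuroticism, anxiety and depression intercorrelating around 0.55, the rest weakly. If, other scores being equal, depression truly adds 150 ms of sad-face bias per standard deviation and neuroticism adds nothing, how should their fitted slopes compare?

My first thought is whether neuroticism, anxiety and depression overlap too much for the model to separate them. With correlations of 0.55, any two explain about 39% of the variance in the third, giving a variance inflation factor near 1.6 and standard errors about 28% wider than with independent predictors. The weakly related traits add little. I would worry at correlations around 0.85 or 0.9, but here most of each score's variance is its own. Overlap also costs precision without biasing the slopes. Neuroticism alone would show roughly 0.55 × 150, or 80 ms per standard deviation, but that borrowed association disappears once depression is included.

Could measurement error hand some of it back? An imperfect depression score leaves a little true depression for its correlates to pick up. With reliability around 0.85 to 0.9, I would roughly expect the depression slope to shrink to 120 to 135 ms and neuroticism to gain 10 ms or so. Reversing their order would take far poorer measurement than you are assuming.

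Then I wonder how clearly one sample will show the difference. If the residual standard deviation of students' sad-face bias were 500 ms, purely as an illustration, each slope would have a standard error of roughly 65 ms. Depression would usually come out higher, although a formal test of the difference could easily miss significance.

So I expect a positive depression slope near 150 ms per standard deviation, perhaps slightly less, and a neuroticism slope near zero. The overlap does not justify dropping or merging scores. I would preregister these as the slopes for sad faces, using score-by-emotion terms so that they are not averaged across emotions, and report both with their confidence intervals.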